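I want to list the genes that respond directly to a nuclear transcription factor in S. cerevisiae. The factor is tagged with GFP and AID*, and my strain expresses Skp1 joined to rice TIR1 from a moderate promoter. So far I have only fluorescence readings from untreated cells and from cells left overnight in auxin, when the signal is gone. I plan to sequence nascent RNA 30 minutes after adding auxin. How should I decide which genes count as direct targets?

First establish that the factor is gone by 30 minutes, or real targets will look unresponsive. In budding yeast, the Skp1 fusion can slow nuclear clearance to about two hours, despite the expected assembly benefit. Waiting that long admits indirect effects. Build a plain TIR1 strain, which may clear it in tens of minutes but lose roughly a third beforehand. Those estimates come from reporters, so follow your factor's fluorescence every few minutes in both strains after adding 1 mM NAA. If uninduced expression remains acceptable with plain TIR1, use that strain and call targets just after clearance.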